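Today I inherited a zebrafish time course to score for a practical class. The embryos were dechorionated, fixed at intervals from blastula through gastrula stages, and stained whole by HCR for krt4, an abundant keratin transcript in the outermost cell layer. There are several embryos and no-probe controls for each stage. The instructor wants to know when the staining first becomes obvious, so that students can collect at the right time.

Could these embryos be hiding an earlier signal that matters? I would worry if I were dating a scarce transcript within dense facial mesenchyme, where whole mounts can read falsely negative and fresh-frozen sections are needed. Here the transcript is plentiful and the cells directly face the probe solution, so the existing preparation suits the job. I will confirm stages by morphology, image at fixed settings, and compare against the controls. Then I will give the instructor the earliest stage at which the surface layer is consistently bright.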